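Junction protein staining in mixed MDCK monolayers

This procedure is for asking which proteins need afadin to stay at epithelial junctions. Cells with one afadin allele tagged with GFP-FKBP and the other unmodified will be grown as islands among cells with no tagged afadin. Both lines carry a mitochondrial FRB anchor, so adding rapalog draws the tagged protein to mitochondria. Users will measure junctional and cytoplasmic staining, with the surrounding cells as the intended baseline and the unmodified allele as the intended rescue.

Each image records where a partner happened to be at one moment after its scaffold was withdrawn, in cells that share junctions. In fly pupal wings, trapping tagged Dishevelled dislodges Prickle despite untagged Dishevelled, and does so in untargeted cells on the distal side too. Afadin may behave differently, so test the baseline and the rescue before using them.

1. Find the shortest treatment that clears tagged afadin from junctions. Slow or partial removal could blur a brief response.
2. Fix coverslips as soon as clearance is complete and again an hour later. When Dishevelled is cleaved, Prickle regains the membrane within an hour, whereas Flamingo takes that long to lose polarity.
3. Prepare vehicle-treated mixtures, rapalog-treated cells without the anchor, and rapalog-treated cells with the anchor but no tagged afadin. These reveal effects of the tag, drug and anchor.
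4. Stain several partners at both times, whatever a knockout suggests. Dishevelled nulls show no Prickle release, and Diego stays on membranes even after acute removal.
5. Place a circle of fixed area in the cytoplasm, avoiding membranes. Measure inside the island, then in each successive cell outward on every side. Keep sides separate, since pooling dilutes a one-sided response.
6. Average each position within a coverslip and compare it with the controls across independent cultures. Adjacent cells are not independent replicates.
7. If a partner moves inside the island, stop counting the unmodified allele as a rescue. If you need protection, try expressing more untagged afadin and repeat the test, as a higher dose may fail too.
8. Choose the baseline from the outward profiles. Keep the adjacent cells if they match the controls at both times. If they differ, use cells beyond the affected rows or a separate treated coverslip without tagged afadin.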